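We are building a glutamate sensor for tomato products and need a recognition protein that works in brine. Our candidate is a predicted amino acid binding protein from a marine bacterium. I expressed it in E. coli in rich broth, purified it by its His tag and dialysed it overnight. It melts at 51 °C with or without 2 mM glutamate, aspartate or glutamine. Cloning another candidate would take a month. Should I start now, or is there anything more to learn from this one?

Keep this candidate, dialyse it exhaustively, and test those three amino acids again. Glutamate is abundant in E. coli, and binding proteins can carry host metabolites through purification. A preparation like yours can appear indifferent to millimolar ligand and still shift by roughly 10 °C after stripping. On paper, excess glutamate should stabilise even an occupied protein, but do not discard a candidate on that argument.

One overnight dialysis may achieve little, because empty sites recapture escaping ligand. The free fraction is about KD/(KD + [empty protein]), so a KD of 0.2 µM and 20 µM empty protein would slow removal about a hundredfold.

1. Reserve some current stock for comparison. Put the remainder through about four successive changes of buffer with strong agitation.
2. Melt 20–40 µM protein alone and with your three compounds at 1–2 mM. A baseline below 51 °C in the same buffer suggests something has been removed.
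3. Add the remaining amino acids, as the annotation is more trustworthy for the class than for any member.
4. If all are negative, unfold in 6 M guanidine hydrochloride, refold through two dialyses, filter and rescreen. Require a cooperative melt, remembering that it shows folding without proving the pocket empty.
5. Measure hits of about 2 °C or more, and their relatives, by isothermal titration calorimetry. Your sensor needs a real KD, which shift size predicts poorly.
6. Inspect the fitted stoichiometry, which should approach one if concentrations are accurate. A much lower value suggests occupied or inactive protein, so strip again and see whether it rises.

This advice rests on a handful of proteins, with carryover inferred from recovered binding. Mass spectrometry can check your own sample. If refolded protein also stays flat, it may be misfolded, still occupied or specific for something else, and cloning another candidate becomes reasonable.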